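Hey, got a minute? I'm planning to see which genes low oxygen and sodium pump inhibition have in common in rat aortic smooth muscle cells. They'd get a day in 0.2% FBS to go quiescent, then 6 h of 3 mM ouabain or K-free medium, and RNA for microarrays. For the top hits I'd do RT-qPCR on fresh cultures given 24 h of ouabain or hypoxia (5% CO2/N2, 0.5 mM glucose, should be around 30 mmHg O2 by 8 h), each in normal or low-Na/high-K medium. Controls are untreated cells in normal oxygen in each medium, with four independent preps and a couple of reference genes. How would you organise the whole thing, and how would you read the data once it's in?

My first thought is whether these cells will survive. Although 3 mM ouabain sounds enormous, the rat α1 pump is resistant and needs millimolar doses, and rat smooth muscle cells generally tolerate a day of inhibition. Hypoxia at 30 mmHg is moderate, with oxygen from the plastic slowing its onset, so respiration can continue as glucose runs down. Death would have to be substantial to dominate the RNA, and I don't expect that. An LDH measurement at 24 hours would confirm it.

What else do the materials do? Ouabain from a DMSO stock could bring percent levels of solvent, so I'd dissolve it directly in medium. The serum adds only about 0.01 mM potassium, too little to sustain pumping. Washing and fresh medium can induce early genes, so controls get identical changes. Low glucose triggers its own stress response, so I'd describe that arm as oxygen and glucose deprivation.

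The larger side effect is that high potassium depolarises smooth muscle and can alter calcium entry and transcription. Your untreated controls in each medium account for that, unless a gene is already near its ceiling, which the baselines will show.

I'd go ahead, splitting each of the four preps across all conditions. From the arrays, I'd select genes moving in the same direction with both ouabain and K-free medium, since agreement points to pump inhibition itself. For qPCR, I'd run control, ouabain and deprivation in both media, check that the reference genes hold steady, and measure intracellular sodium and potassium in parallel wells. I'd calculate each response against its own medium's control and test the treatment-by-medium interaction. Genes responding to both treatments in normal medium, but much less in low-Na/high-K, are your shared, ion-dependent candidates. Those that lose the ouabain response but retain the deprivation response probably use another route, such as HIF or glucose sensing.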